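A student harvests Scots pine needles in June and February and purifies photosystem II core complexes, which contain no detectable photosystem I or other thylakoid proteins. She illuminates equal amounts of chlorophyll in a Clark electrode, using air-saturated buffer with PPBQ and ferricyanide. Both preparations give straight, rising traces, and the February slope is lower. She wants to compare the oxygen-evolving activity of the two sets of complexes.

Question 1. When do pine samples need nitrogen purging?

Whole thylakoids need it because light-driven oxygen uptake, apparently around photosystem I, hides oxygen production in air even with acceptors present.

Question 2. Does that apply here?

It does not. Her purified cores lack photosystem I and the other thylakoid components that could support that uptake.

Question 3. How should she proceed?

She should keep the air-saturated buffer, subtract dark drift from each initial slope and normalise to chlorophyll. The lower February rate indicates less active isolated complexes.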